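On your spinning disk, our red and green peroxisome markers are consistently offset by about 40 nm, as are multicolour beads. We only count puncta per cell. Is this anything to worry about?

No, a 40 nm offset won't affect your puncta counts. The beads show the same shift, which tells you it comes from the imaging system, usually slight chromatic aberration or channel alignment. An offset that size is ordinary on a spinning disk. It is well below the lateral resolution of roughly 250 nm and typically less than one pixel, so it won't create, merge or hide spots in either channel.

Count each channel separately, or use whichever marker gives the cleaner signal, and keep the detection settings consistent between samples. Avoid adding up red and green detections, since that counts each peroxisome twice. If you want the number of double-positive puncta, allow a matching distance of about 200 to 250 nm between centres, which easily absorbs the shift.

Correction would only matter if you later measured very small distances between the markers, for example to distinguish membrane from matrix. In that case, register the channels using bead images taken with the same objective and settings. For counting, carry on as you are.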